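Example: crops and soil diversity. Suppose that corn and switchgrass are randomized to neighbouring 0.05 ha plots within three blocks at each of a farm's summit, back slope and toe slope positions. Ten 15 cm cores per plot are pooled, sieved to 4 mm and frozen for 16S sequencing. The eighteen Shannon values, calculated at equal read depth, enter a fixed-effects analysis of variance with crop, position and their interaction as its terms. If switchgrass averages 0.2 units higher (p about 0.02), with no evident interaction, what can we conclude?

I notice that the crops were randomized within blocks, yet block does not appear in the model. Neighbouring plots probably share texture, moisture and pH, so I want to know whether that omission could have produced the result.

Each block contains both crops, so block differences cancel from the crop contrast, and the estimate is 0.2 either way. Only its uncertainty changes. The fitted model has twelve residual degrees of freedom, pooling six for blocks within positions with six for variation within blocks. If neighbours resemble each other, that pooling inflates the error and makes the crop test conservative. A p of 0.02 implies a t of about 2.7 and a standard error near 0.075. If blocks made no difference, the same t on six degrees of freedom would still give p of about 0.04. To lose the result, I would need neighbours to be less alike than plots in different blocks, which can happen by chance but is not what shared soil produces. Omitting block could flatter the test of position, but that is not the claim here.

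I also wonder how much weight the absent interaction can bear. With three plots per crop at each position, each local difference has a standard error of roughly 0.13, so moderate variation along the slope could go unnoticed. That limits what I can say about uniformity, but leaves the average effect intact. Pooling the cores gives one value per randomized plot, which is the right unit for that average.

I would conclude that growing switchgrass rather than corn modestly raised 16S Shannon diversity in the top 15 cm at this farm and sampling time, by about 0.2 units, with a rough 95% interval of 0.04 to 0.36 and no evidence that the effect depends on slope position. Adding block would match the design better and would most likely give the same conclusion.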